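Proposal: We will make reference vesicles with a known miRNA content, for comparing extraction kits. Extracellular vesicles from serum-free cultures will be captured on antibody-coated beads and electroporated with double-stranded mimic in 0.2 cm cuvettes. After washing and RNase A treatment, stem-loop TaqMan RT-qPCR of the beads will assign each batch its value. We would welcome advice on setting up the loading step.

Review: Contamination by bovine vesicles is the usual objection, but your cultures contain no serum. My concern is that a dilute molecule meets a large surface, which then goes into the assay. Many weak contacts can hold material there, and it gets counted. Some nitrocellulose membranes, meant to keep only protein-linked RNA, likewise retain free RNA, though nobody knows how.

Your beads will adsorb mimic, some of which survives washing and RNase. The assigned value would overstate what the vesicles contain, and real loading could be hidden.

Block the beads before they meet the cargo. Suspend them in half the final volume of electroporation buffer with 25 µg/mL poly(A) RNA for five minutes. Leave it in, add the remaining buffer, and bring the mimic to 10 ng/µL. Confirm that blocking lowers the unpulsed signal, then compare 0, 1 and 3 kV/cm. Expect the best loading at 3 kV/cm, or 600 V in your cuvettes.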